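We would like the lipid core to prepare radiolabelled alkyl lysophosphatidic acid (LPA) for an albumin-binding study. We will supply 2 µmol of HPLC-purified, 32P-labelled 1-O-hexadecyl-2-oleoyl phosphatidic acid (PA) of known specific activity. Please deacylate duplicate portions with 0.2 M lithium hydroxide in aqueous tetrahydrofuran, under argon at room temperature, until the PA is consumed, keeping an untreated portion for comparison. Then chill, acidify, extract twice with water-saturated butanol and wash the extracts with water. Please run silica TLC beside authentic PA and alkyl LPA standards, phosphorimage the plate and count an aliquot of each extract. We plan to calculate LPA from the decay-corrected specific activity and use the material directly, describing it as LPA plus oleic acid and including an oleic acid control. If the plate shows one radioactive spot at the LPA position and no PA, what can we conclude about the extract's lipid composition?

The two chains on this PA have very different chemistry. The oleoyl ester is readily cleaved by hydroxide, while the hexadecyl ether should survive, so I expect one alkyl LPA and one oleate from each molecule. The phosphorimage sees only compounds containing the label, which makes me ask what could be present without showing up.

My main concern would be the fate of the oleoyl chain. Deacylation in methanol or ethanol can produce a fatty acid ester, which would be invisible on the image and poorly matched by an oleic acid control. Here, though, the solvent is aqueous tetrahydrofuran, so hydrolysis gives the free fatty acid salt. Butanol arrives only after chilling and acidification, and esterification should be negligible in a cold, wet extraction followed by water washes. The protonated oleic acid should accompany the LPA into the butanol. Oxidation of its single double bond is also unlikely at room temperature under argon.

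Could the single spot conceal a different labelled lipid? The ether chain cannot migrate as an acyl chain does. The phosphate is a monoester, present in base as an unreactive dianion, so I would not expect it to cyclise or move, and brief cold acidification should not change that. Appreciable phosphate loss, leaving unlabelled hexadecylglycerol, is similarly unlikely. HPLC purification and the untreated comparison leave little reason to suspect the starting material.

Recovery could be incomplete, particularly if some LPA enters the washes. But the amount is calculated from counts in the final extract, and each LPA retains its parent's one phosphorus, so the decay-corrected molar specific activity still applies. Such losses would merely leave oleic acid in some excess.

Given that plate, I would be confident in describing the extract as 1-O-hexadecyl LPA plus oleic acid, with no detectable PA. The LPA is measured, while the oleic acid is inferred from the reaction and expected to be roughly equimolar. I would go ahead with the preparation and use it as you propose, with your oleic acid control.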